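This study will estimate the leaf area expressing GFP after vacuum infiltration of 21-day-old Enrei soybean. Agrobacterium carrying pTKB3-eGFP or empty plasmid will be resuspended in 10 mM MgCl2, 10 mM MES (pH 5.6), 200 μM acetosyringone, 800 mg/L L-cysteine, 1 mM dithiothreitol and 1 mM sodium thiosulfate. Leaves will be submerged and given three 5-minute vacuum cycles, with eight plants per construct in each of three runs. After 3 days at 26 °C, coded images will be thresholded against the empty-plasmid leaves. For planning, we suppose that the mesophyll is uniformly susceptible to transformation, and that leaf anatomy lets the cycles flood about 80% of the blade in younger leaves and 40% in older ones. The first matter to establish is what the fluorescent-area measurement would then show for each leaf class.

Agroinfiltration was largely developed in tobacco relatives, whose open air spaces admit liquid easily and whose cells accept T-DNA readily. Soybean can fall short on both counts, but your assumptions cover them by specifying the flooded fractions and uniform susceptibility. Expression should then follow where the bacteria reach. They spread little beyond flooded tissue in three days, and veins tend to confine the patches.

One could ask whether the rich buffer produces widespread expression regardless of the vacuum. Acetosyringone induces the transfer machinery, and the thiols limit browning and defence reactions, but none of these carries bacteria through the cuticle. To erase the age difference, passive entry would have to reach much of the unflooded 60% of an older leaf. Brief submersion of a hairy, water-repellent blade without surfactant should give only scattered entry at wounds. The additives may brighten flooded tissue, but should scarcely enlarge it.

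The imaging also relies on green fluorescence standing out from the leaf's background. Older soybean leaves may absorb more light, and infiltration injury can fluoresce. However, thresholds from empty-plasmid leaves of the same age account for shared background, and three days should give clear eGFP signal in susceptible tissue. Losses should mainly affect dim patch edges, far short of cancelling a twofold difference.

Expect fluorescence over roughly 80% of the blade in younger leaves and 40% in older ones, perhaps slightly less in each, with empty-plasmid leaves near zero. Under your assumptions, that roughly twofold difference reflects how much of the leaf was flooded.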